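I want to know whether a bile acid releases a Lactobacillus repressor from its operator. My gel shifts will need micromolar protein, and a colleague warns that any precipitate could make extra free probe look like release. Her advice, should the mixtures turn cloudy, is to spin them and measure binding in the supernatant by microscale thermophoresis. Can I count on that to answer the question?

Yes, provided you know what remains after spinning. It measures soluble binding, which free probe alone cannot isolate. With the archaeal protein Csa3, where ligand prevents precipitation and increases free probe, it shows that promoter affinity changes little, although about twofold weakening remains possible.

For your repressor, run operator and similarly sized unrelated DNA at equal input, each with and without bile acid. Image the wells too, and express free, shifted, well and smear signals against the DNA-only total, counting any shortfall as missing.

Wherever precipitate forms, spin for 5 minutes at 6000 rpm and compare protein and DNA levels before and after, because losses make nominal concentrations wrong. If much disappears, try less protein or different salt or detergent, then measure again to see whether that helped. Titrate both DNAs with no ligand, excess bile acid and a nonbinding analogue. Divide Kd with bile acid by Kd without it.

Report weakened operator binding if that ratio rises beyond replicate error and the analogue's effect. Otherwise, leave release out of your conclusions.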